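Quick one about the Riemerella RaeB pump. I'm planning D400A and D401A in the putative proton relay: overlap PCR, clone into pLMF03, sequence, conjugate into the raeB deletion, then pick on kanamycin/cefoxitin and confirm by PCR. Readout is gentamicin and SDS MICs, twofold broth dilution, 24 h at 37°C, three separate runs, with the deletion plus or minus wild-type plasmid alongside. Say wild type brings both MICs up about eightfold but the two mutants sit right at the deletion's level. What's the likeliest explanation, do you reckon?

Think of what a recipient cell goes through. It starts without RaeB, receives the plasmid and then meets kanamycin and cefoxitin. Lacking the pump could make kanamycin harder to survive, favouring suppressors in cells given an inactive version. But Riemerella has substantial background aminoglycoside resistance, and a compensating change would tend to raise the gentamicin MIC. Two mutants sitting exactly at the deletion's level give little sign of that. Plasmid loss during the MIC incubation is also a poor explanation, since the same backbone delivers eightfold rescue with wild-type raeB.

Next, the cell makes the altered protein and inserts it into its inner membrane. If either substitution prevented folding or assembly, the cell would behave like the deletion, and sequencing wouldn't tell you. That is possible, but both proteins would have to be almost entirely lost, and replacing these buried relay aspartates with alanine usually leaves RND transporters folded. A membrane-fraction western would check it.

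Once gentamicin or SDS arrives, wild-type RaeB uses protonation and deprotonation of its relay to drive the conformational cycle that expels substrate. Alanine cannot accept a proton, so the mutant pump would stall, and the cell would accumulate both compounds much as if it had no RaeB. Losing protection against two such different substrates fits a failure of their shared energy coupling.

The likeliest explanation is the one you designed for: D400 and D401 are each essential for pump function, most probably as proton relay residues. Normal membrane protein levels would strengthen that assignment.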